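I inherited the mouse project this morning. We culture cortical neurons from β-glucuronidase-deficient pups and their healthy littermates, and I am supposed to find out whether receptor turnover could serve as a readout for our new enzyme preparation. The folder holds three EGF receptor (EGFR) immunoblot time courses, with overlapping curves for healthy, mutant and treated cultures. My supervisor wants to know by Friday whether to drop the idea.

A receptor's band fades only after uptake, sorting, delivery and digestion, and receptors take different routes through those steps. These curves therefore tell me about EGFR alone. Human neurons lacking this enzyme can clear EGFR while retaining the coxsackievirus and adenovirus receptor (CAR), which enters through lipid rafts. Supplying enzyme can correct that, so I could be about to discard a useful readout.

I will run both receptors in healthy, mutant and treated neurons. Neurospheres would be easier to expand, but progenitors may clear both normally. Separate wells will get EGF or recombinant canine adenovirus type 2 fiber knob, the CAR ligand, at 200 ng/mL for 15 minutes at 4°C, followed by ligand-free medium at 37°C. Once I find times that give clear loss in healthy neurons, I will calculate receptor/actin as a percentage of its starting value.

If CAR lingers in mutants and falls with treatment, we have a candidate assay. The human evidence is slim and may not transfer to mice, so my littermate cultures must settle that.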